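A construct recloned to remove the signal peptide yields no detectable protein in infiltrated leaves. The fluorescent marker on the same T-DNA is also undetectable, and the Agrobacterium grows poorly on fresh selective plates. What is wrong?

Most likely the Agrobacterium lacks the plasmid or is losing it. Removing a signal peptide would not explain the missing marker or poor growth.

1. Check the antibiotics against the new backbone and strain, streaking the original construct alongside if it shares the resistance. If both struggle, remake the plates.
2. Check helper requirements, since pGreen vectors need pSoup to replicate.
3. Sequence the whole plasmid from E. coli to exclude a wrong or rearranged backbone.
4. Retransform fresh cells, grow at 28°C for two to three days, then restreak and PCR-check several colonies.

Infiltrate two good clones beside the original construct, and look for fluorescence at two to three days before blotting. If only the verified new plasmid still impairs growth, suspect leaky, toxic expression and add a plant intron to the gene.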